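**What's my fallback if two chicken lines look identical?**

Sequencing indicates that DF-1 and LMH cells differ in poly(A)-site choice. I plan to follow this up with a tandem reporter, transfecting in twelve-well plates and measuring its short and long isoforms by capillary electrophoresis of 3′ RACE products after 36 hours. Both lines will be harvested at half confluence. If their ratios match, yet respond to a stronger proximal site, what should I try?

**Best answer**

Cell density can shift isoform ratios, but you've already matched it.

Notice that your two measurements use different templates, one within chromosomes and one outside them. Cells that treat their own genes differently can treat a visiting gene similarly, and this is still unexplained. Your plasmid might therefore make DF-1 and LMH converge, and have you doubting sound sequencing. In chicken cells, that's only a suspicion.

Test it by integrating the same reporter. Transient poly(A) reporters can miss real differences between lines even when they sense site strength and inhibitors, and piggyBac insertion can restore those differences. Clone the reporter and a selection marker between piggyBac repeats, co-transfect with transposase, and grow three independent pools per line. Select for about two weeks, until reporter RNA is undetectable in an unselected, no-transposase culture. Then repeat the RACE. If transient delivery was the problem, the pools should separate in the direction your sequencing predicts.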